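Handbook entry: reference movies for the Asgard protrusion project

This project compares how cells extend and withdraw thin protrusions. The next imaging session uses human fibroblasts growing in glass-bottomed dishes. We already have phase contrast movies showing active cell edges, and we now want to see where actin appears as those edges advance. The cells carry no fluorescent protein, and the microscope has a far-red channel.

1. Check whose actin you are staining. In living Lokiarchaeum, FastAct_X and SiR-actin barely stain, so the original FastAct is needed. These fibroblasts contain ordinary eukaryotic actin, and that ranking does not apply.
2. Choose a probe suited to fast eukaryotic actin turnover, such as FastAct_X, because advancing edges renew their filaments quickly.
3. Follow the supplier's concentration and incubation guidance, which was written for cells like these.
4. Film as usual, keeping the customary unstained dish to confirm that labelling leaves edge movement intact.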